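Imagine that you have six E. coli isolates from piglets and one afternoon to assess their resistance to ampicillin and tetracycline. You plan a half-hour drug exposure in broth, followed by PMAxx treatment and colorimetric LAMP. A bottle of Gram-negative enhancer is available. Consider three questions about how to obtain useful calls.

Most people would first add enhancer to every tube, so what goes wrong? Resistant cells exposed to ampicillin can drop to the heat-killed signal and be called susceptible.

Would leaving it out everywhere solve this? No, because susceptible cells then look resistant to tetracycline. Use PMAxx alone following ampicillin, and add 1× enhancer following tetracycline.

Which controls catch these mistakes? Known resistant and susceptible strains exposed to each drug catch them, whereas live and heat-killed controls pass regardless. Run the exposed pair every time, and treat your six isolates' calls as presumptive.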